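A treatment can look unimportant simply because the untreated group is already receiving it. At one auditory synapse, sound normally weakens transmission. In mice whose neurons fire rapidly even in silence, it causes little further weakening, probably because spontaneous activity has tired the synapse beforehand. Quiet cells show the effect much better.

Likewise, wheat lacking a zinc storage transporter sets no grain whether or not zinc is added to its compost. Zinc matters enormously, but compost alone holds enough to poison the flowers. A fertile baseline requires washed roots, sand and perlite, and a feed almost free of zinc.

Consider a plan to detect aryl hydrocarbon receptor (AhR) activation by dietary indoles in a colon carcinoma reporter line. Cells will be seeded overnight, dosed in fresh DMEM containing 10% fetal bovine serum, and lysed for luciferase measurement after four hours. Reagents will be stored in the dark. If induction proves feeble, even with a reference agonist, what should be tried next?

Before raising the doses, ask what the control wells are bathed in, since a stimulus present everywhere shrinks the contrast between groups. The medium corresponds to the compost, and resting receptor activity to the firing in silence. If that activity is high, good agonists will be dismissed as poor ones.

There is reason to suspect this. In HepG2 liver reporters, dark-stored DMEM can produce a few hundred times the signal of phosphate-buffered saline (PBS), and bovine serum suppresses it erratically. Test the colon line by running vehicle in medium, PBS and pure adult human serum, each with and without the antagonist CH-223191 at 10 µM. Medium-driven activity should be high and should fall with the antagonist.

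Next, rinse the cells and dose in warm calcium- and magnesium-free PBS. Unlike the wheat's feed, this cannot sustain growth, so keep to four hours and check attachment. Compare the indoles in human serum as well, and report each fluid separately, since their order may reverse.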